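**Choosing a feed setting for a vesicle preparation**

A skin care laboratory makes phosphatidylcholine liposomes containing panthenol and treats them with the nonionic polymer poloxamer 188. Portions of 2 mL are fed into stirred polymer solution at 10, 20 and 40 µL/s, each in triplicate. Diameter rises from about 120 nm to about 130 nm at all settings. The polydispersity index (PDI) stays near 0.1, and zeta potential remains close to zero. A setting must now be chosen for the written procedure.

Matching results at several gentle feed rates need a second look when a charged polymer coats vesicles of the opposite sign. In that situation, the earliest vesicles reverse their charge and are thought to adhere to those that follow. Every gradual feed can then yield similar aggregates, and a near-bolus addition is needed to reveal the difference.

Poloxamer 188, however, carries no charge, and these vesicles are nearly neutral before and after treatment. The vessel never contains two oppositely charged populations. The small size increase and unchanged PDI also give no hint of clumping. The ordinary interpretation therefore stands, and the setting can be chosen for convenience as follows.

1. Tabulate diameter and PDI for the untreated liposomes and each treated batch, using the same measurement temperature and diluent.
2. Compare the differences between settings with the scatter among replicates. When the differences are no greater than that scatter and all batches meet the specification, regard the settings as interchangeable in practice.
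3. Work out the feed time by dividing volume by rate. For 2 mL, the three options take 200, 100 and 50 seconds.
4. Pick a convenient value within that span. Here, 20 µL/s is sensible because it leaves room for pump error on either side.
5. Write down the lipid and polymer concentrations, volumes, stirring speed and temperature, since the conclusion belongs to those conditions.
6. Monitor diameter and PDI in later batches as part of normal quality control. Do not require a reversal of zeta potential, which a neutral polymer would not be expected to produce.

The procedure can specify 20 µL/s, with 10 to 40 µL/s as the acceptable range. No additional rapid injection experiment is needed to support that choice.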